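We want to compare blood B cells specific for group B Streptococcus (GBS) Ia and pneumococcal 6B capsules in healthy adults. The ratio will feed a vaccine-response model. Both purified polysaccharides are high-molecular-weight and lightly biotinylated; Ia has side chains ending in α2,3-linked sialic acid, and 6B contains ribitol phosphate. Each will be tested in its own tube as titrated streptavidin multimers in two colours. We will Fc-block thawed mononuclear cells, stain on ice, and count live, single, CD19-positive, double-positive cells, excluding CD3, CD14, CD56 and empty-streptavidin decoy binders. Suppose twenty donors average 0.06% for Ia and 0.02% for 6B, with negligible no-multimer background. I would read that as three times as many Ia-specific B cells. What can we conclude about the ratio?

The measured ratio is 0.06/0.02, or three. It represents a ratio of specific B cells only if both reagents label cells through their B-cell receptors, with comparable efficiency.

Several artefacts are already addressed. Two-colour staining removes most fluorochrome binders, the decoy removes streptavidin binders, and the viability and lineage gates remove dead cells, monocytes and NK cells. Light biotinylation limits epitope damage, while titration and high valency reduce differences in detection. Separate tubes prevent competition between the antigens.

These controls do not address binding to the polysaccharide itself through another receptor. Such binding would appear in both colours, spare the empty decoy, survive Fc block and be absent from the no-multimer control.

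The two capsules differ in this respect. The terminal α2,3-linked sialic acid of Ia mimics host glycans and can engage Siglecs, whereas 6B has no sialic acid. CD22, the main B-cell Siglec, strongly prefers α2,6 linkages and is an unlikely culprit. However, B cells can also express Siglec-10, which accepts α2,3 linkages, and some may carry other Siglecs. Excluding CD14 and CD56 does not remove these cells. Sialic acids on the cell's own surface partly mask such receptors, but a large multivalent ligand can compete, even on ice.

The low Ia frequency argues against staining of B cells generally, but not against staining of a small subset with abundant or unmasked receptors. Just four extra cells per 10,000 B cells would explain the whole difference. Averaging twenty donors would not remove that bias.

Competition with unlabelled Ia would not resolve the question, because it would block both kinds of binding. Desialylating Ia would also be ambiguous, since it can alter genuine antibody epitopes. A direct test is to sort cells from both gates, express a representative set of their antibodies, and correct each frequency by the fraction that binds its capsule.

The data would therefore show three times as many Ia-multimer-binding B cells, with the antigen-specific ratio unresolved and possibly lower. The value of three should stay out of the model until that receptor specificity has been checked.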